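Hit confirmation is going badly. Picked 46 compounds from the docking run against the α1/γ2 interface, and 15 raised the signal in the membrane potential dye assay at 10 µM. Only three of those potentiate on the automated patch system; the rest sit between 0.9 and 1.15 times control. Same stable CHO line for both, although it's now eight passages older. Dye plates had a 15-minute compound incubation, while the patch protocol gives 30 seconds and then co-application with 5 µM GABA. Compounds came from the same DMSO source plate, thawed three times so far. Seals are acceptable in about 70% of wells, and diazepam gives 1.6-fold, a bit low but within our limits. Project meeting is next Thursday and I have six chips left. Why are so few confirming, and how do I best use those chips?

Most of the twelve are probably dye false positives, through fluorescence, dye interactions or unrelated changes in membrane potential. Three confirmed from 46 is a respectable docking result. However, your modest diazepam response suggests that 5 µM GABA is too high, hiding weak modulators, or that γ2 expression has slipped. Slow onset comes next, while three thaws are unlikely to matter unless compounds have precipitated.

Before using chips, rerun all 15 in the dye assay with picrotoxin, with flumazenil, and on parental cells. Signals that survive picrotoxin or appear in parental cells are artefacts. Thaw earlier cells today as a backup.

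Use chip one for a GABA curve, and chip two for diazepam at the new EC10 to EC20, aiming for at least twofold potentiation. Include 10 µM zinc in separate wells, since strong block indicates receptors lacking γ2 and a need for the younger cells.

On chips three and four, retest the three hits and any dye survivors from fresh dilutions, with three to five minutes of preincubation, time-matched vehicle and diazepam. Allow six wells each to get about four recordings. Use chip five for concentration-response curves and flumazenil block, and keep six spare.

On Thursday, claim the α1/γ2 site only for hits that flumazenil blocks.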